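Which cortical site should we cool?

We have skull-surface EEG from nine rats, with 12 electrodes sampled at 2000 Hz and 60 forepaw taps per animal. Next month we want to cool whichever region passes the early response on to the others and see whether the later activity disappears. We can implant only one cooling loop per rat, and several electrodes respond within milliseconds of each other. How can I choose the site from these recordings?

Best answer: Rank sites by directed outflow. Fit a time-varying autoregressive model to each tap separately with the General Linear Kalman Filter, setting both adaptation constants to 0.02. Compute squared partial directed coherence, average over taps, and sum each site's outgoing connections. Choose the early leader if it survives neighboring settings, since these values are only lightly tested. Expect somewhat late peaks.

Fitting all taps jointly at 2000 Hz can overfit and misplace your loop while matching the signals beautifully. That approach needs downsampling or far smaller constants.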